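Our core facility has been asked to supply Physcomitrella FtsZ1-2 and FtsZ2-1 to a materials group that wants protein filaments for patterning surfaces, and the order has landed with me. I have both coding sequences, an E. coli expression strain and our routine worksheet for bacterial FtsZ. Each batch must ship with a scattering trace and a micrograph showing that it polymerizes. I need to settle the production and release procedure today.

Above all, I must keep these proteins alkaline and in modest salt from the moment the cells break. Our worksheet's near-neutral buffer would aggregate them, and my usual rescue of adding KCl would precipitate them too. Imitating the stroma is no better a guide. Sodium inhibits them, so I will titrate everything with KOH.

1. I will remove the predicted transit peptides, 86 residues from FtsZ1-2 and 42 from FtsZ2-1, add a cleavable N-terminal His₆-SUMO tag, and autoinduce at 22–25 °C.
2. For lysis and nickel purification, I will use 25–50 mM glycine pH 9.5, 50–150 mM KCl, 1 mM MgCl₂ and 5% glycerol. During tag cleavage I will add 0.5 mM GDP as a stabilizer.
3. It is unclear which gel-filtration buffer suits which isoform. I will exchange aliquots of each into pH 9.5 with 150 mM KCl and pH 10.5 with 50 mM KCl, spin them, and choose whichever leaves more in solution.
4. My release assay will use **37.5 mM glycine pH 10, 100 mM KCl, 5 mM MgCl₂ and 5% glycerol**. I will take a baseline at 350 nm with 7.5 µM protein at 25 °C, then add 5 mM GTP. That is comfortably above the assembly threshold of roughly 2 µM. I expect a lag, a rise, and no fall within ten minutes.
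5. After 5–10 minutes with GTP, I will adsorb a sample to a grid for 30 seconds with its glycerol still present, wash three times with water, and stain with 2% uranyl acetate. FtsZ1-2 should give straight bundles, and FtsZ2-1 thinner, mostly curved filaments.
6. Because clumps also scatter, I will pass a batch only if filaments appear with GTP and are absent without it.

These conditions rest on thin evidence and may not be optimal. I will tell the customers to try any tagged version or different coating buffer on a small aliquot first.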